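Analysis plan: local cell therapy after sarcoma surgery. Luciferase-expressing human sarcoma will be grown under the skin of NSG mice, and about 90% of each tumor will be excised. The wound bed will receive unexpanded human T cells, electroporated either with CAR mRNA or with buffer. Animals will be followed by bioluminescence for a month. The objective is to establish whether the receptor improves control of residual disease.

The customary analysis would compare tumor-free fractions at one month. However, unexpanded T cells without a CAR may clear roughly 80–100% of such remnants, leaving almost no room for improvement. Our primary endpoint will therefore be change in log bioluminescence from the postoperative baseline across days 2, 4, 6 and 8, compared with same-donor mock cells. Remission will be secondary. This expectation rests on limited glioblastoma evidence, and the early window on two doses of expanded cells, so a sarcoma pilot will check both. It will also assess five-day expansion to reduce background clearance.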